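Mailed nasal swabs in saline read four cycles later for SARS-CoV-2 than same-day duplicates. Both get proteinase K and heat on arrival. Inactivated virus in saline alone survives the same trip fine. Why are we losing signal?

Most likely, nasal RNases are degrading the RNA in transit. Your virus-only control lacks those enzymes, and proteinase K on arrival comes too late. Less likely, prolonged soaking releases more inhibitors into your crude prep.

To separate these, dilute a mailed sample 1:10. A shift of about 3.3 cycles points to RNA loss, while much less suggests inhibition, which dilution or extraction should fix. Confirm by mailing virus in pooled negative nasal saline against a frozen aliquot.

For degradation, I'd replace the saline with 1 mL of 0.4 mg/mL proteinase K in nuclease-free water, so it can attack RNases from collection onward. Prefilled tubes keep about two weeks at room temperature. Within three days of swabbing, heat them unopened at 37 °C, then 75 °C, for 30 minutes each, validating inactivation of both virus and enzyme. Compare a few pairs first, since protection in hot or slow mail is uncertain.

Otherwise, mail swabs dry and elute straight before proteinase K and heat, ship overnight on cold packs, or fall back on a guanidine stabilizer, which requires extraction and must never meet bleach.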